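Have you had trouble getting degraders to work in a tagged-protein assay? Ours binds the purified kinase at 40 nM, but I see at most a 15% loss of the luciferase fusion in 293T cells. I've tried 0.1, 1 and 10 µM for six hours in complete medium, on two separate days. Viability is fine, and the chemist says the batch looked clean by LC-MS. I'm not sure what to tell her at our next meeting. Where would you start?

I'd start by checking whether it engages the kinase inside cells, since degraders often have poor permeability or are soaked up by serum. NanoBRET target engagement in intact versus permeabilised cells is the cleanest test, though a downstream phosphorylation blot beside the parent inhibitor will do.

The next suspect is the fusion. Strong overexpression can outrun degradation, and the tag can interfere or leave a luminescent fragment. Try tenfold and hundredfold less plasmid, and blot for both fusion and endogenous kinase. If only the endogenous protein falls, move the tag or use a HiBiT knock-in.

For the next plate, run half-log doses from 1 nM to 10 µM at 6 and 24 hours, which catches slow degradation and a hook effect. Add a six-hour low-serum arm. Check the ligase by blotting BRD4 after dBET6 for cereblon or MZ1 for VHL. With either ligase, real degradation should be rescued by 1 µM MLN4924.

I'd tell her that there's no convincing degradation yet, but that binding alone doesn't guarantee it, and you're separating entry problems from assay problems. If it engages both kinase and ligase in cells and still fails, the likely problem is an unproductive ternary complex, so ask about different linkers or another ligase ligand.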